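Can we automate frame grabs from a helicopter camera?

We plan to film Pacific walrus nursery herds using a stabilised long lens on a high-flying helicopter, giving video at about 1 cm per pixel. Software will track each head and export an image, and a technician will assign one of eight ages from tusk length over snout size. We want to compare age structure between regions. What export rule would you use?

Most people would export the first sharp frontal or side view. With aerial video of these herds at your resolution, expect about a third of the resulting ages to change on a comparable or better frame. They move in both directions, but those first assigned 4–15 years are more often too young. Tilt making the tusks look short is the likely, though unproven, cause, and stabilising the camera does nothing about head posture.

Have the software export clips. Your technician should compare many frames and measure the one with the tusks most perpendicular to the viewing direction. It is slower, but it improves on an acceptable still for about half the animals.

For the regional comparison, collapse ages into 0–2, 3–5 and 6+. You give up juvenile detail and get agreement between frames about nineteen times in twenty. Single grabs can still overfill 3–5 a little, so a slight regional surplus there wouldn't demonstrate strong recruitment.

Set the exporter to save whole tracks, and apply the same search in every region.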